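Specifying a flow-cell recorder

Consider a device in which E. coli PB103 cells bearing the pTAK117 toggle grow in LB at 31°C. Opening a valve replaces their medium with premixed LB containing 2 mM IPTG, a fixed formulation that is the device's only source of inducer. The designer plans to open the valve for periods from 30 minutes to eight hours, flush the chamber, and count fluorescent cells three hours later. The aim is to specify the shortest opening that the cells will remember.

The fixed formulation settles the design, because these cells will never meet any dose but 2 mM. Where concentration can be raised, testing only that dose can overestimate the minimum pulse more than twofold, since 10 mM records half-hour exposures that 2 mM misses. This device cannot deliver 10 mM, so its duration series measures precisely the limit that matters. Expect switching to begin at around three to four hours. Run the series as planned, score against uninduced cells, and specify the minimum at 2 mM, with its switched fraction and time since flushing.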